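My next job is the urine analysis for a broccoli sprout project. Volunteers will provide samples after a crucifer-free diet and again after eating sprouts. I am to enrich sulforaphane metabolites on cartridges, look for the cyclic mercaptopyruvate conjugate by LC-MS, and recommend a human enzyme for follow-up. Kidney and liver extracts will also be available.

My instinct is to recommend a transaminase, because that hydroxy product lacks the cysteine nitrogen. Yet in flea beetle fecal extracts, a 4-amino analogue partly converts to it on cleanup. This isn't established for human urine, but I need to check before trusting a cartridge eluate.

I'll start with crude urine from both diets, looking in negative mode for 295.025 ahead of 296.009 on reversed phase. Finding only the heavier ion wouldn't exclude conversion before injection.

If the lighter one is there, I need to know where its nitrogen comes from. Sprouts carry no label, so I'd have to propose a separate experiment with [¹³C₃,¹⁵N]cysteine conjugate. Amino would gain four daltons and hydroxy three, putting both at 299 and making retention time essential. I'd also reinject an isolated amino fraction over time to see whether it gives rise to hydroxy.

None of that identifies the main route. I can try the tissue extracts for keto acid and oxygen dependence, bearing in mind that oxidation can occur without oxygen. I'll put forward both transamination and amino-group oxidation for assay, and nominate no gene yet.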